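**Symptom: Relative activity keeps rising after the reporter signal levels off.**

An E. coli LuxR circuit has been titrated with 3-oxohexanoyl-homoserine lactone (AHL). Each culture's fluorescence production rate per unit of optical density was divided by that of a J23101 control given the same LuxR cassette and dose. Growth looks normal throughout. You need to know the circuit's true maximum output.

**Likely cause:** Your denominator may be shrinking. Together, LuxR and AHL can repress J23101 without slowing growth, modestly at 10 nM to 1 μM and severalfold near 20 μM.

**Fix:** Recalculate all doses against one control given solvent alone. Use background-corrected rates, S = (dF/dt)/OD, averaged across exponential phase, where F is fluorescence and OD is optical density.

**Confirm:** The effect is not widely documented, so test J23101 with and without LuxR, each with and without AHL. A fall requiring both, while a PlacIQ control holds steady, indicates specific repression.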